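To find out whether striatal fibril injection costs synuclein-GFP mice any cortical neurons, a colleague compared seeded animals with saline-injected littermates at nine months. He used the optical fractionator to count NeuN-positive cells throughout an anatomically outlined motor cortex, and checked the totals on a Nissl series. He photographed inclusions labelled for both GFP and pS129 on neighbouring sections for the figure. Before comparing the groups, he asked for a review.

Go ahead and compare total neuron numbers between groups, with one estimate per mouse. Requiring pS129 would be a concern if death were being scored among inclusion-bearing cells, because the few GFP inclusions that lack it often sit in pyknotic cells and would be dropped. In this work, neurons were sampled across an anatomical region regardless of their inclusions, and the double labelling only supplies a picture. A lost neuron lowers the total whatever its phosphorylation state was. The stereology answers the question as it stands.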